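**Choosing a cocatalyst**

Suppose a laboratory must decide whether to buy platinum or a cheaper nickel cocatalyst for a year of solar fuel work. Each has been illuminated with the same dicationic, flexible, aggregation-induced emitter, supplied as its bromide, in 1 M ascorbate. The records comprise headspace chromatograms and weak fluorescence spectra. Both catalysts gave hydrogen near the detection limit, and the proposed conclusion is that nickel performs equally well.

Postpone the purchase, because neither catalyst may have received many electrons. Concentrated ascorbate can keep such dyes dissolved and inactive, and bromide assembles them poorly despite the high ionic strength. Titrate sodium iodide into the dye and donor until fluorescence levels off, then verify particles by microscopy. Around 25 mM is a starting guess, drawn from one dye family. Iodide permits hydrogen evolution on platinum, but check its compatibility with nickel. Compare the catalysts using freshly precipitated aggregates prepared identically, since annealing can sacrifice roughly nine tenths of the activity.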